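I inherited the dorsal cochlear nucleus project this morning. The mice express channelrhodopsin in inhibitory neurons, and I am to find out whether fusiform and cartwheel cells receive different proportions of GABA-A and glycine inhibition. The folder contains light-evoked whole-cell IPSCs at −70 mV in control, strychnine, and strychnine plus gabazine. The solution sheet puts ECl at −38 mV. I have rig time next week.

My first impulse is to calculate percentage block, but that assumes equal driving forces. These IPSCs can reverse 10–15 mV apart within one dialysed cell, and up to some 30 mV below the Nernst value. That puts −70 mV within reach of a reversal, so one component could be nearly invisible, perhaps more so in one cell type. The old files give me only current fractions at that voltage.

I need two current-voltage curves from each new cell. I'll use caesium with QX-314 and flash during shuffled 10 mV steps between −105 and +15 mV, in all three drug conditions. After removing baseline current, I'll average 4–20 ms after flash onset and correct voltages for junction potential and series resistance. Splines will give me GABA from the strychnine run and glycine from control minus strychnine. Their slopes at −60 mV go into g_GABA/(g_GABA + g_gly).

Reports of unequal reversals are mixed, so I'll inspect my zero crossings first. If they agree, simple ratios will do.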